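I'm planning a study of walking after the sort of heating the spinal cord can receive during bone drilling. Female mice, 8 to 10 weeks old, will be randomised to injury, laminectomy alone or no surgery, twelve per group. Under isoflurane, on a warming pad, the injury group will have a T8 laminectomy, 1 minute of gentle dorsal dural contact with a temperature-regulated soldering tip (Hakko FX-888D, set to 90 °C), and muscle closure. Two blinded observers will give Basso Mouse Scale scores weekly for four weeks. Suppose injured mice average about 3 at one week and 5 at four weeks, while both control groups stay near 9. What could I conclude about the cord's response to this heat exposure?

I want to know first whether anything other than heat could produce scores this low. The laminectomy group stays near 9, so anaesthesia and exposure of the cord are accounted for. That group isn't touched by the tip, and pressure can injure a mouse cord. However, a fall to 3 would take substantial compression or contusion, which gentle dural contact without indentation is very unlikely to deliver. Resting an unheated tip on the sham animals would be an easy refinement, but I wouldn't expect it to change the result.

Next I wonder about the actual dose. The station regulates its internal sensor, and moist tissue will cool the contact surface, so the cord won't be uniformly at 90 °C. To undermine a thermal explanation, though, the tissue would have to stay below roughly 45 to 50 °C for that minute. A powered metal tip has ample heating capacity for such a small contact area, and the dura is very thin. Even an interface 20 °C below the setting would coagulate nearby tissue within seconds. Cooling therefore affects how I describe the dose without threatening the conclusion. I would report 90 °C as the set temperature, along with the tip geometry and ideally a thermocouple reading.

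I would conclude that this one-minute heat exposure causes a substantial locomotor deficit, with partial spontaneous recovery and persistent impairment at four weeks. A score near 3 means paw placement or dorsal stepping without effective plantar stepping, while 5 means frequent or consistent plantar stepping with little or no coordination. The improvement is compatible with resolving oedema and adaptation of spared pathways, and need not mean regeneration. The finding applies to this exposure, and matching it to a particular drilling procedure would require dural temperatures and durations from that procedure.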